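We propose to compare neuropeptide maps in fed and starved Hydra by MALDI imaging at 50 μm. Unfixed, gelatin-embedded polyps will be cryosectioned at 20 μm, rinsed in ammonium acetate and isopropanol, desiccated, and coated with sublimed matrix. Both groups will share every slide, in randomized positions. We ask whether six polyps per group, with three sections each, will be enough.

Slide-to-slide variation would be the obvious objection, but sharing slides deals with it.

Your numbers assume, however, that a flimsy specimen keeps its shape as liquid evaporates from it. Menisci in small pores can pull weak solids apart, and they probably cause the cracking of rinsed planarian sections. I suspect Hydra's thin body wall is vulnerable too. If so, you will have fewer usable sections than planned, and damage will inflate the apparent variation between polyps.

Settle the drying before the sample size. In planarians, nitrogen and desiccation both damage anatomy enough to matter at 50 μm, whereas supercritical CO₂ drying minimizes cracking and keeps neuropeptides detectable and localized. Desiccate some Hydra sections, and take their neighbours directly from isopropanol into a critical point dryer, purging with liquid CO₂ for 4 min and holding above 1200 psi and 31 °C for 4 min before venting slowly while warm. Score cracks, peptide intensity and signal outside the tissue, then calculate replicates using the better method.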